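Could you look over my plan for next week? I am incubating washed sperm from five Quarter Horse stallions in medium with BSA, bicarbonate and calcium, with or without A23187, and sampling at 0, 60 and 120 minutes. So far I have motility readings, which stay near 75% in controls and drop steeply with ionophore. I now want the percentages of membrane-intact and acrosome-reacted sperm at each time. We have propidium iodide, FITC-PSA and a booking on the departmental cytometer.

Replace the propidium iodide with a fixable dye, then fix and disperse the sperm before running them. In your medium, motile sperm stick head to head and are gated out, while dead ones stay single and get counted. Live staining could understate control viability by 20–30 percentage points and inflate total acrosome reaction. Ionophore frees live cells by immobilizing them, so it could even seem protective.

At each time point, do the following, incubating in darkness at room temperature.

1. Read total motility on a separate aliquot.
2. Dilute about twentyfold into 1 mL of Dulbecco's PBS with calcium and magnesium, to one million sperm/mL.
3. Stain for 30 minutes with 1 µL of fixable red amine-reactive viability dye.
4. Add 145 µL of 16% paraformaldehyde and refrigerate for six hours at most. Staining and fixation must come first because dispersal damages live membranes.
5. Spin, resuspend in 1 mL of wash buffer (calcium- and magnesium-free PBS with 2 mg/mL BSA), and spin again.
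6. Resuspend in 200 µL of 1% Triton X-100 for 10 minutes. This high concentration helps break up clumps.
7. Add 800 µL of wash buffer, spin, and resuspend in 133 µL of Accumax.
8. Stain for 10 minutes with 10 µL of FITC-PSA, titrated around 37.5 µg/mL final.
9. Add 200 µL of Accumax and acquire.

Sperm dim for viability dye were membrane-intact. Because they are now permeabilized, PSA-dim sperm are the reacted ones. Report membrane-intact, total reacted and live reacted percentages beside motility.

Finally, subtract percent motile from percent intact in your controls. Expect a value near zero or positive. If it is much below minus four, look for remaining clumps under the microscope. Support for this method is limited to a few stallions, so check each of yours.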